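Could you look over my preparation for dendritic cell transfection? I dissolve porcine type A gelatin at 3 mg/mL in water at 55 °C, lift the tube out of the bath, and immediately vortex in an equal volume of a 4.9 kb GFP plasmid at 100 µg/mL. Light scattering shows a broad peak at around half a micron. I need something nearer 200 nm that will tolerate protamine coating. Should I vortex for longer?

Change the mixing temperature first. Keep dissolving at 55 °C, but bring both solutions to 37 °C before adding the DNA, then vortex at full speed for one minute. Although hot, flexible gelatin sounds ideal for wrapping plasmid, it tends to give particles over twice as large and far less uniform. The effect may vary with your gelatin and ratio, so size the new batch alongside a hot one. Before coating, give the finished particles four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. This stabilizes them without a chemical crosslinker.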